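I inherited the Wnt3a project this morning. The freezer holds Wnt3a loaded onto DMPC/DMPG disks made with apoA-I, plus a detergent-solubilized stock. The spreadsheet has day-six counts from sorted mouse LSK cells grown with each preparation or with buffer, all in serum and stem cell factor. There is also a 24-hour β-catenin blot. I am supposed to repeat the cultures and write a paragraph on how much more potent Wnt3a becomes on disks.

I can't call the difference potency yet. Disks alone can raise total and LSK counts while β-catenin stays flat, so the blot won't settle this. HDL's suppression of progenitors in animals or under LDL stimulation doesn't predict these cultures either. I'll add empty disks matched for lipids, apoA-I, residual detergent and feeding. For each sort, I'll calculate LSK number as viable count times LSK fraction, then take empty over buffer as the carrier effect and loaded over empty as Wnt3a's addition. Support for carrier-driven growth is slim, so my own paired repeats must establish its share.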